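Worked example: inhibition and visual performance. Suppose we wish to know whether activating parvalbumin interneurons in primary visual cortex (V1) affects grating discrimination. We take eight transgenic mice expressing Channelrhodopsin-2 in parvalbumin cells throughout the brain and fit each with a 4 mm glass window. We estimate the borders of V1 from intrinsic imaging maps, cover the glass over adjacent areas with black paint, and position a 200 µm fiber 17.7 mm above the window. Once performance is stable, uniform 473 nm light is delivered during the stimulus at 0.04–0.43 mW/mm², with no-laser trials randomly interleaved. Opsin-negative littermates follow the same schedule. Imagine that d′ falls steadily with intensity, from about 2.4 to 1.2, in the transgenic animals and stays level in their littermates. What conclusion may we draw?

We may conclude that activating parvalbumin interneurons in V1 impairs grating discrimination in an intensity-dependent way, roughly halving d′ at the highest setting.

The littermates receive the same light without any decline, so heating, glare and distraction do not explain the result. Because trials are interleaved, slow changes in motivation or practice affect laser and no-laser performance equally.

Since the opsin is expressed throughout the brain, we should ask whether we are really stimulating V1. Cells elsewhere could be driven directly only if enough light reached them. The paint blocks entry over neighbouring areas, and blue light fades substantially within several hundred micrometres of tissue. Starting from at most 0.43 mW/mm², it will be negligible in the thalamus, roughly 2 mm or more below. Scatter or a small mapping error might involve a thin rim of adjacent cortex, but that is minor beside the directly illuminated area.

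The placement of the light thus supplies the regional specificity, and we can attribute the deficit to increased parvalbumin-mediated inhibition in V1.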